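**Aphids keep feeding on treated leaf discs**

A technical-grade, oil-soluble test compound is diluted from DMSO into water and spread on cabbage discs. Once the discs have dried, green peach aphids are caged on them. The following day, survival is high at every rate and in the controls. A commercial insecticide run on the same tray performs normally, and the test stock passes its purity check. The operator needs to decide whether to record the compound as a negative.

**Likely cause:** The deposit may not be reaching the aphids. Without a wetting agent, a lipophilic compound can seem at least ten times weaker than it is. The commercial standard does not exclude this, since such products usually contain adjuvants.

**Remedy:** Add surfactant before increasing the rate or replacing the solvent.

1. Dilute the stock into water containing 0.01% (v/v) Tween-80. Keep that level, and about 0.1% DMSO, in all treatments and controls.
2. Prepare the same rates without Tween-80, with a separate control.
3. Dry the discs and confine aphids to the treated surface.
4. Record intoxicated and dead aphids separately at 24, 48 and 72 hours. Residues may need two days to kill.
5. Confirm that control deaths stay under 10%. Correct the treated proportion dead, T, for its control, C, as (T − C)/(1 − C).

**Interpretation:** Activity confined to the Tween-80 discs identifies a formulation problem. If both sets fail, explore other adjuvants, solvents or rates. This advice rests on limited psyllid evidence, so use the paired discs to check benefit and tolerance in aphids. Record the vehicle with the result.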